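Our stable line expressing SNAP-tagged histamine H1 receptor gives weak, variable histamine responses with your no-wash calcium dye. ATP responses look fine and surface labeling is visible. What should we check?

Check first whether the dye formulation is interfering. Many no-wash kits contain an extracellular quencher, which can inhibit particular ligands or receptors while leaving ATP responses intact. On one plate, compare the kit with washed Fluo-4 AM (about 2 µM for 45 minutes), using fresh histamine from 1 nM to 100 µM and matching the probenecid. If washing restores the response, use that method or a quencher-free kit.

Next comes desensitization, because serum can contain histamine. Try dialyzed serum or an overnight incubation without serum. Also give ATP after histamine or in separate wells, since it draws on the same calcium stores.

Visible labeling can also hide a mixed population. Run flow cytometry with an impermeant SNAP substrate, and sort, reclone or thaw an early passage if only some cells are bright.

If those checks are clean, compare tagged and untagged H1 by transient transfection, with and without labeling. A deficit confined to the tagged receptor calls for a different linker or a smaller tag.

Include parental cells and 1 µM mepyramine to confirm that the signal comes from your introduced H1 receptor. Read about once a second throughout addition, as a missed peak looks both weak and variable. Should calcium remain unreliable, IP1 accumulation measures the same pathway without the dye.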